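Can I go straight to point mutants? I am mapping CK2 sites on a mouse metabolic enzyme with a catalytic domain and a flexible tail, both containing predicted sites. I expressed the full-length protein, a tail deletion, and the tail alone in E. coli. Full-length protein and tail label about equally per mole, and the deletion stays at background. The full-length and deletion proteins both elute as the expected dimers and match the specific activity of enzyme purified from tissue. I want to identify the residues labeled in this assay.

Yes, go ahead and mutate the tail sites.

A negative deserves suspicion when it comes from a bacterial fragment whose folding is poor or unknown. Such a fragment can show no labeling even though a shorter piece of it is a good substrate, and you would then test nested pieces around its predicted sites before dropping the region.

Your deletion, however, assembles correctly and is as active as the tissue enzyme, so its catalytic domain is folded. You also have active full-length protein, whose labeling the tail is enough to account for. Cutting up the domain could simply expose residues that CK2 does not normally reach. I would proceed as follows.

1. List the predicted tail sites and mark which are conserved.
2. Change each to alanine in the full-length protein, and make one mutant lacking them all. Using the whole protein preserves any distant docking site.
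3. Purify the mutants alongside the wild type, and check that they remain soluble and active.
4. Label equal molar amounts under identical conditions, at a time point when signal is still rising linearly. Include kinase-dead and no-substrate reactions, plus a tag-only reaction if your proteins are tagged.
5. Subtract background from each band and divide by the moles of substrate loaded. Repeat with independent preparations.
6. Compare each mutant with the wild type. A reproducible drop implicates that residue, and the combined mutant should approach background. If signal remains, locate it by mass spectrometry. That is also worth doing for closely spaced sites, since one phosphate can promote CK2 labeling of a neighbor.

This will identify the residues labeled in vitro. To claim later that they matter in the animal, look for their phosphorylation in the native enzyme and test alanine and glutamate versions for rescue of a null mutant.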